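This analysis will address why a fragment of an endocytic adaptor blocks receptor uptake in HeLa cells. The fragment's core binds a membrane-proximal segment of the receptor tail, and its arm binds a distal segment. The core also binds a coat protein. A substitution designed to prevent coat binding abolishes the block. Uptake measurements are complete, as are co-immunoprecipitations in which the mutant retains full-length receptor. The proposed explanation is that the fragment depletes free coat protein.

The primary analysis will examine each receptor contact on its own. Recovery of full-length receptor is insufficient because an intact arm could conceal a core that no longer holds the tail.

We will precipitate the wild-type and mutant fragments used for uptake with full-length receptor, a distal deletion and a proximal deletion, at comparable expression. A deletion counts as informative only if wild-type fragment binds it. Failure of the mutant to bind the distal deletion will indicate a damaged core contact.

Supporting experiments will disable the arm to see whether inhibition needs it, and compare coat binding with inhibition across truncations. We will also ask whether the proximal deletion escapes inhibition, provided its baseline uptake is measurable, and whether unrelated cargo using the same coat is blocked.

The phenotype will be assigned to coat binding only if each receptor contact persists. If the core contact disappears too, the report will read: "The substitution disrupted coat binding and proximal receptor binding, and inhibition may require either or both." No affinities will be inferred from these blots.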